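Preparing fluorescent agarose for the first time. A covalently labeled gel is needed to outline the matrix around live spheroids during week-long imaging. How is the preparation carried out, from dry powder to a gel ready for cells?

I would use 5-DTAF, a fluorescein that couples directly to agarose. As a starting recipe, melt 1 g of low-gelling agarose in 45 mL water, cool to 40 °C, and add 5 mL of 1 M sodium carbonate. Add 5 mg DTAF freshly dissolved in DMSO and stir overnight, warm and dark.

Chill, dice, and wash in PBS. Rinse with water and freeze-dry. Free dye can remain despite nonfluorescent washes and reach cells, so dissolve in 130 mL DMSO, precipitate with acetone, and soak overnight in 1.3 L acetone. Rinse with water, then acetone, and air-dry for two days. DTAF may need repeat rounds, so check that a spot bleached in recast gel stays dark.

Autoclave at 2% in PBS and blend 1:4 with sterile, unlabeled 2% agarose. At 37 °C, mix equally with spheroids in medium. Set for five to ten minutes at 4 °C, then add medium, changing it several times on day one to remove loose labeled chains.

Include a cell-free gel to track fading. If your cells express GFP, embed far-red beads in plain agarose instead.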